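## Cre protein needs a nanogram or two

When you inject Cre protein into an embryo to recombine a floxed transgene, an mRNA-sized dose is too little. In one-cell zebrafish embryos given cell-permeant TAT-Cre, 100 pg produces no detectable recombination, although that much codon-improved Cre mRNA works. Even 0.5 ng of protein gives mostly mosaics. At about 1 ng, most healthy larvae convert fully, and early survival and development match those of controls.

Keeping the dose low for fear of toxicity therefore wastes the clutch. Be alert whenever you replace recombinase mRNA with protein, especially if healthy embryos show patchy conversion or none.

Conversion fails at low doses because too little Cre is delivered. A likely reason that protein takes more is that each mRNA is translated repeatedly, whereas injected protein is never replenished.

## Put 1–2 ng into the cell

The doses above are nominal, and the amount really needed could be twice as high. Aim for 1–2 ng, and try the upper end first, which is 2 nL at 1 µg/µL. At a working dose, roughly two thirds of embryos carrying the transgene are both healthy and fully converted. Deliver it into the cell itself, because loading the chorion gives no detectable conversion despite the cell-penetrating tag.

At 10 ng, all healthy larvae convert fully, but about half the embryos die or are malformed, against roughly a quarter of controls. Where toxicity begins between 1 and 10 ng is uncertain.

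Score full conversion by loss of the reporter's original colour, since mosaics also show the new one. Even at a working dose, a minority remain incompletely converted.

## Other lots, loci and species

This response is known for one TAT-Cre preparation and one ubiquitous reporter, judged by fluorescence. Do not assume that the dose carries over to other preparations, recombinases, loci, species or stages, or that the germline is converted.

Before committing, inject one clutch with 0.5, 1, 2 and 5 ng in calibrated 2 nL drops, beside mock-injected siblings. Score health at day 1 and conversion at day 4, with PCR for the unrecombined allele in a few larvae. Adapt the volume and timing for other species.

## Choosing the dose

Start in the 1–2 ng range and keep the dose that yields the most healthy, fully converted larvae. Reserve 10 ng for when complete conversion outweighs heavy losses. A workable alternative is 300 pg of codon-improved Cre mRNA, which fully converts a similar share of healthy larvae to 1 ng of protein. If you have a ubiquitous Cre driver line, use it as the mother, which fully converts reporter offspring more reliably than using it as the father.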